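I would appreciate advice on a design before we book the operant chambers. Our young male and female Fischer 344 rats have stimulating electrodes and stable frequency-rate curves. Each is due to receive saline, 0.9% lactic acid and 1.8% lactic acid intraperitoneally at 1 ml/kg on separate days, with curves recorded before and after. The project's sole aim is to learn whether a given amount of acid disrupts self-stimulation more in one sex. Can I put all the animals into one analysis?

Yes, and keep the solutions identical. Separate concentrations are needed when you test an analgesic in both sexes, because unequal challenges can masquerade as unequal drug efficacy. In this strain, that can mean about 1.8% for females and 5.4% for males. Your question is about sensitivity to acid itself, so matching the behavioral effects would erase the difference you want to measure.

Counterbalance the three conditions and retest each rat only once it is back at its original baseline. From sigmoid fits, obtain maximal rate and the frequency supporting half that rate. Score the fall in maximal rate and the rise in log frequency, since females may show only the former. For each score, fit sex, concentration and their interaction, with rat as a random effect. The interaction answers your question.

Your range already avoids 5.4%, which may depress females for weeks. Laboratories disagree about the sex difference, so check its size with your own confidence intervals and confirm tolerability in your recovery records. You can book the chambers as planned.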